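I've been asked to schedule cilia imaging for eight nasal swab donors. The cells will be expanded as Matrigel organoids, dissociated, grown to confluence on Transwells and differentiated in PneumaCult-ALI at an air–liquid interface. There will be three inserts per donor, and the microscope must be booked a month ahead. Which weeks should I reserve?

Nasal cells going straight into differentiation make me pause, because a borrowed timetable can fail if the starting shape differs. Unlike lung organoids, nasal ones can stay solid and grow few motile cilia, probably for want of space inside. Four days in growth-factor-free Advanced DMEM/F-12 before PneumaCult-ALI plus DAPT can open them. Reports are mixed, so I'd test that if I were differentiating spheres.

But that problem needs an enclosed surface, and mine will be a sheet facing the air. Monolayers need no lumen-opening step. I'll airlift at confluence, feed from below every other day, and book the usual window, around four weeks after airlift.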